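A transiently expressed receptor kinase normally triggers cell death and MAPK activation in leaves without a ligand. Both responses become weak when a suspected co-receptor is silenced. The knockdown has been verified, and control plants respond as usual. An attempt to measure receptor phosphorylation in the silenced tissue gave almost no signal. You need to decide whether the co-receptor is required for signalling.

Measure receptor abundance, and if it has fallen, retest with dominant-negative co-receptor variants at matched receptor levels. Silencing removes a protein that may help the receptor accumulate, so receptor loss alone could produce all three symptoms. A strong band from a kinase-dead receptor offers no reassurance, because that mutant still has its partners.

**Diagnosis.** Sample silenced and control leaves before they collapse, roughly 40 hours after infiltration with P19. Use equal total protein for immunoprecipitation, as the receptor may be invisible in crude lysate. Work out the fold change for your own pair. An unchanged or stronger band rules out this problem, whereas a weaker one means the phenotype is confounded.

**Remedy.**

1. Infiltrate unsilenced plants with the receptor plus a neutral control, wild-type co-receptor or a variant that competes with the endogenous protein. For BAK1, choose untagged D416N, which lacks kinase activity, and C408Y, which retains most activity but impairs immunity. Begin with each construct at OD600 0.5 and P19 at 1.
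2. Verify that receptor amounts are similar across treatments, and rebalance the inoculum if necessary.
3. Resolve immunoprecipitated receptor on a gel, including a kinase-dead receptor lane for background. Image with Pro-Q Diamond before staining with Sypro Ruby.
4. Divide each receptor band's Pro-Q value by its Sypro value, and report it against a control value of 100%.
5. Score cell death in parallel patches, then try the variants on a ligand-triggered system such as Cf-4 with Avr4.

**Interpretation.** Reduced death and reduced relative phosphorylation, compared with wild-type co-receptor, point to a signalling requirement. They leave the directness and order of phosphorylation open.

**Cautions.** Evidence for the abundance drop is limited to overexpressed SOBIR1 in Nicotiana benthamiana, and its cause is unproven. Silencing can stunt plants and affect related SERKs. Examine receptor mRNA and an unrelated membrane protein before blaming instability.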